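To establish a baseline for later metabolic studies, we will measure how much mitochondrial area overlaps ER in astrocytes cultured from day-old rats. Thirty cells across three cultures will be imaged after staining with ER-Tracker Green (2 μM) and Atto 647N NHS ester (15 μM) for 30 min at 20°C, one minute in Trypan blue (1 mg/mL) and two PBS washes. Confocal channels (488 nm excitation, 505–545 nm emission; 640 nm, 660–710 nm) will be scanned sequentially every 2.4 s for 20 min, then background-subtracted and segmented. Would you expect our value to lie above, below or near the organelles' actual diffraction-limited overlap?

The value should lie near the actual diffraction-limited overlap. Leakage between channels would inflate it, but that requires one dye to be both excited and detected with the other's settings. Atto 647N is barely excited at 488 nm and emits essentially nothing at 505–545 nm, while ER-Tracker Green is not excited at 640 nm. With sequential scanning, crosstalk is negligible.

The cationic, lipophilic Atto dye accumulates in mitochondria of live cells, and most astrocyte mitochondria move much less than the roughly 250–300 nm resolution limit between channel scans. With consistent segmentation thresholds and results summarised by culture, this design should provide a sound baseline for the metabolic studies.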